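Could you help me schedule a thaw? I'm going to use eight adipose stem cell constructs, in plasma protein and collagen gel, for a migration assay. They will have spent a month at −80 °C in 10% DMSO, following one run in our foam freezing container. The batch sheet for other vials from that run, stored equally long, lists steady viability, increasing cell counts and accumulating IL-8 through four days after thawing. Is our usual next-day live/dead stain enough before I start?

Most people would thaw, stain a piece the next morning and carry on if it looks healthy. That is the right plan for your constructs.

A next-day stain can mislead when it is the only evidence that a freezing procedure works. Containers with the same rating can cool at very different speeds, and cells in this gel can look fine a day after thawing from a faster one, while secreting less and going on to die more often. Your batch sheet already answers that concern. It covers survival, growth and secretion through 96 hours, for the same freezing run and storage time.

On the first day, thaw the vials to 37 °C, wash the constructs in phosphate buffer and put each in 2 mL of medium. On the second day, stain one as you normally would and apply your usual acceptance limit. Have the migration plates and media ready that morning, and when the stain passes, start the assay with the remaining pieces.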